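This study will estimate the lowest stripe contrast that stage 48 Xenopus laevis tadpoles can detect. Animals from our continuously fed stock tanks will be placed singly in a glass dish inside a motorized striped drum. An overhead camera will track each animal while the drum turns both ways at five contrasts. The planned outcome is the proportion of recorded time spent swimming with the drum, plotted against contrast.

A track has a direction only while the tadpole swims, and satiated tadpoles often rest. Testing straight from stock could therefore make visible stripes seem undetectable, while discarding idle frames would leave little data. All animals will instead spend the preceding 24 hours in clean, food-free medium and will be fed immediately after recording. At each contrast, we will report the outcome with its two factors: the share of time that is scorable and the share of that time spent following. Because the best fast length is unknown, a pilot will first check activity and health.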